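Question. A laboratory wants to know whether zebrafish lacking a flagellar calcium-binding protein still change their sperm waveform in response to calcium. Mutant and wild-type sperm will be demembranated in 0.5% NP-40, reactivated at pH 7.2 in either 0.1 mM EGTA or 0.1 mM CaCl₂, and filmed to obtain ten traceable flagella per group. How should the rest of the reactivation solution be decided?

Model answer. Several groups must share one solution, although their needs may differ. Settling it on the most convenient group can leave another unable to show what it can do. Thus stem-cell-derived lung cells look less authentic than they are when grown with the fibroblasts that primary cells require.

The convenient group here is wild type in EGTA. A solution perfected on it could immobilise the calcium samples, suggesting simple arrest and concealing any effect of the mutation on waveform.

The critical ingredient is ATP. For reasons not established, more of it makes zebrafish flagella beat faster but starts fewer of them, especially at pCa 4, where 150–200 µM can prevent beating entirely. Begin at 50 µM ATP, with 50 µM ADP to make frequency less variable. Since evidence for the exact limit is slight, also pilot 100, 150 and 200 µM in both solutions, scoring the share of cells beating as well as their rate. Take the concentration that yields the most steadily beating cells in calcium, and use it for all four groups.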